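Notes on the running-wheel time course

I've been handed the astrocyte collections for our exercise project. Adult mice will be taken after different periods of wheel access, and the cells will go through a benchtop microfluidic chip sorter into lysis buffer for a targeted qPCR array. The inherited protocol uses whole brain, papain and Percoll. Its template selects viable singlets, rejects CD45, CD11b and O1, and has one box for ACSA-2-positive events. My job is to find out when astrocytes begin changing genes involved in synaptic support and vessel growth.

A quick run with that template could report an astrocyte response that really belongs to neurons or endothelium. The single box includes ACSA-2-intermediate events, which carry RNA from both. If their share drifts between collection days, I could get a convincing time course from composition alone.

Can I discount neurons because they rarely survive? No, because qPCR amplifies its target from whatever lands in the tube, and a fragment with no nucleus can look like a viable singlet on a chip sorter too. Attached astrocyte membrane might explain the dim staining, but that is only a hypothesis.

I'll retain the existing exclusions, which handle Fc-binding myeloid cells and faintly stained oligodendrocytes. Then I'll replace the box with high and intermediate gates. I'll examine each on forward scatter and this instrument's side scatter equivalent, using the difference in their profiles to settle the border. Only high events will go into the experiment, with the same criteria at every time point.

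The evidence behind this is a modest set of markers, so I need a pilot on our machine. I'll split one suspension into unsorted, high-only and high-plus-intermediate portions. If qPCR shows weak depletion of neuronal or endothelial transcripts in the high portion, I'll tighten the border.

The array also needs identity controls. I'll include Aldh1l1, Slc1a2 and Aqp4 for astrocytes; Snap25, Syt1, Tubb3, Dcx and Reln for neurons; and Pecam1 and Tie1 for endothelium. Mog, Pdgfra and Pdgfrb will cover oligodendrocytes, precursors and pericytes. I expect everything outside the astrocyte set to be very low.

If anyone has banked lysates using the old template, I'll calculate intermediate events over total collected events and compare that with time point and contaminant levels. Any neuronal or vascular change that follows it needs independent validation. I must also watch whether exercise shifts ACSA-2 staining, since my gate may miss dim astrocytes.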